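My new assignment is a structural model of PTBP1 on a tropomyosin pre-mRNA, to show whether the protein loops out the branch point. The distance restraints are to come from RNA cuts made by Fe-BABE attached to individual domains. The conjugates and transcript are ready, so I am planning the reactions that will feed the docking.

On bare RNA, stray binding could give me false restraints and an imaginary loop. I will probe in 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate, using 0.9 and 1.2 µM conjugate on 0.1 µM transcript. Although extract soaks up some radicals, it can clarify the pattern, probably because its proteins block weak sites. That benefit is not well established, so I will also run extract-free tubes. Only the condition with the best repeatable enhancement over its matched, mock-conjugated cysteine-free control will supply restraints.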